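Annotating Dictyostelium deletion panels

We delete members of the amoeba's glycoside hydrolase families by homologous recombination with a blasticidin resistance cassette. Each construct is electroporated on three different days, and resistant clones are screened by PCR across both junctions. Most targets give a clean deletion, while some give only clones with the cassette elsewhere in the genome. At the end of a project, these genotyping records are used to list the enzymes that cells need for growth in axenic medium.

The customary reading is that a gene which repeatedly resists deletion is probably essential. However, poor homology arms or an unreceptive locus will defeat every electroporation, whether or not cells need the gene.

1. Mark these targets "Undetermined", because you have never observed a cell lacking them.
2. Measure the failure rate, f, on genes known to be dispensable. Rates borrowed from other organisms or techniques may not apply.
3. For a plausible essential fraction p, calculate p / [p + (1 − p)f]. This is the chance that a failed target is essential, assuming essential genes always fail. If p were 0.05 and f were 0.2, it would be only about one in five, which is why redundant families mislead.
4. Seek a verified published deletion, or inactivate the gene conditionally and confirm its loss. Either supplies evidence that further repeats cannot.
5. Assign "Essential" only if confirmed inactivation halts growth, and "Dispensable in axenic medium" if a verified null multiplies. Omit unresolved targets from the essential total, since they would inflate it.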